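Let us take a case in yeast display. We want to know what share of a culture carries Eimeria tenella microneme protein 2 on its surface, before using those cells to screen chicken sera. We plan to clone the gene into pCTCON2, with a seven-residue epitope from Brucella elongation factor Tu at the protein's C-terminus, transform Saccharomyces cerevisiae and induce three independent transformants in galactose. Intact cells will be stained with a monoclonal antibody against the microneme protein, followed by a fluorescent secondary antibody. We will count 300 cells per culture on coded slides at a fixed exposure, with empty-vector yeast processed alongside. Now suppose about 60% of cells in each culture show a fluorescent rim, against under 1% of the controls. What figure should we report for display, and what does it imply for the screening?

Your staining measures the property you care about quite directly. Antibodies do not enter intact yeast, a rim is the expected pattern for an Aga2p fusion anchored to the wall, and the empty-vector result makes nonspecific staining far too rare to explain 60%.

One possible concern is that the Brucella peptide changes folding or export, so that the tagged protein displays differently from the untagged one. Seven terminal residues are unlikely to have a large effect, and even a large one would not invalidate your figure. You are counting the same tagged construct that you will use for screening, with an antibody against the microneme protein itself. The tag would matter only if you extended the number to a different construct.

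You might also wonder whether the unstained 40% means that the method is missing displaying cells. Some weak expressers will fall below the threshold at a fixed exposure, but a sizeable negative population is normal in this system, owing to plasmid loss, uneven induction and young daughter cells. Agreement among three transformants argues against an unusual clone. Counting error is roughly three percentage points per culture as a standard error, and background accounts for less than one point.

I would report that about 60% of cells show detectable surface display under these induction conditions, giving the mean and spread of the three cultures alongside the control value of under 1%. That is ample for screening. Roughly six in ten cells offer detectable antigen, so a positive serum should stain a subpopulation of up to about that size, and you should not expect every cell to light up. Use the monoclonal to check each induced batch, and run each serum against empty-vector yeast, with known negative sera to set the cutoff, since chickens can carry antibodies to yeast. You can go ahead with these cultures.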